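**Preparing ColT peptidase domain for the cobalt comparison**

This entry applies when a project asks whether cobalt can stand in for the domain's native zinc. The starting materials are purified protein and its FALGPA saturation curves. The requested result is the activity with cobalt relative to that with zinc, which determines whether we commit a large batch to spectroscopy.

1. Strip overnight at 4 °C in 10 mM EDTA, then desalt. Avoid 1,10-phenanthroline, because afterward even zinc plus calcium fails, making a negative cobalt result meaningless.
2. Supply 10 mM CaCl₂ with each test metal, because zinc rescue requires calcium.
3. Verify a few-fold zinc-plus-calcium rescue first, with a supplemented mock as reference, because outcomes vary among labs.
4. Measure a calcium-only sample, because substantial activity survives stripping and could be credited to cobalt.
5. Report (cobalt rate − calcium-only rate)/(zinc rate − calcium-only rate), which compares only the restored activity.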